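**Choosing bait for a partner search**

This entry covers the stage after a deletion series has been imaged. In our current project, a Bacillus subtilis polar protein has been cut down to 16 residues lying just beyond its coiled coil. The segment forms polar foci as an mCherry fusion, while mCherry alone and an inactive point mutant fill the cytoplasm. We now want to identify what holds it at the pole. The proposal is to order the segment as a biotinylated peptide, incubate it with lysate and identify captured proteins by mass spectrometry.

The segment has lost its coiled coil and has only been seen localizing on mCherry. That tag appears to self-associate weakly and could be replacing the coil, which neither control would reveal. A lone peptide might therefore bind poorly. The evidence for this effect is narrow, so test before ordering.

1. Fuse the segment to superfolder GFP V206K to remove help from the tag.
2. Make separate V206A and N149Y versions of superfolder GFP with the same linker and tagged end. Both promote dimerization, so agreement argues against a quirk of one mutation.
3. Image each free tag, which should be diffuse, and the full-length V206K fusion, which should localize.
4. Confirm intact fusions at similar levels, because association rises with concentration. Score the fraction of fluorescent cells with foci, using about 100 cells in each of three cultures.
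5. If the monomeric fusion localizes, order the simple peptide. If only the dimerizing fusions do, confirm rescue with a leucine zipper and use zipper-paired bait. If only mCherry works, hold the order, because the cause is unknown.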